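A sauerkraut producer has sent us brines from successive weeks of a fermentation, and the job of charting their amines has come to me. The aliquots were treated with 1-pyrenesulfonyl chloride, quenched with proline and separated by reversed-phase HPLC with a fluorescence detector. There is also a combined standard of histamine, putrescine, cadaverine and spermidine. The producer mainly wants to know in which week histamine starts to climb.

These traces come from molecules carrying two or more pyrenes, which pair up and emit as an excimer near 486 nm. Each linear amine yields one such product. Histamine also forms an excimer, but its doubly labelled form can emerge as three widely spaced peaks of identical mass. My four-amine standard may therefore contain six real peaks even when labelling is complete.

I cannot assign those from the mixture, and the splitting is not well enough documented for me to borrow retention times. I need separate injections of each amine and a reagent blank. Over the full histamine run, I will keep every peak that exceeds the blank, rises with dose and has the excimer spectrum.

The place to watch is immediately after cadaverine. If histamine's last peak hides there, rising histamine will look like rising cadaverine, so I want a resolution of 1.5 or better.

Then I will total the histamine areas for every calibrant and brine. Following just one would weaken the early signal and could turn shifting proportions into a false trend. I will also spike early and late brines, switching to standard addition if their slopes depart from those of pure standards.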